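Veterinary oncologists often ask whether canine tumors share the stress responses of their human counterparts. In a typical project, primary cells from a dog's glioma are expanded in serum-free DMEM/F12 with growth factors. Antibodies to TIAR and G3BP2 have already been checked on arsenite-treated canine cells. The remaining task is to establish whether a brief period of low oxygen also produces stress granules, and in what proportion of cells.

An apparent species difference can come from the culture medium. Sodium pyruvate, present at about 0.5 mM in DMEM/F12, can keep human glioblastoma cells from forming hypoxic granules. The evidence is sparse and may not carry over to dogs, but a negative result in growth medium alone would be ambiguous, even with good arsenite staining.

Prepare three sets of coverslips about an hour before exposure. After rinsing, give one growth medium, another serum-free, high-glucose DMEM with glutamine and no pyruvate, and the third that same DMEM plus 1 mM pyruvate. Duplicate all three for normoxia. Halve the volumes just before flushing the chamber for ten minutes with 95% nitrogen and 5% CO2 to below 1% oxygen. Allow one hour altogether, flushing again halfway, and fix immediately. Score double-labeled cytoplasmic foci in at least 100 cells per condition, in triplicate.

If hypoxic granules appear only without pyruvate, and normoxic cells remain negative, the cells can respond and pyruvate masks that ability. Use the pyruvate-free medium for subsequent induction.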